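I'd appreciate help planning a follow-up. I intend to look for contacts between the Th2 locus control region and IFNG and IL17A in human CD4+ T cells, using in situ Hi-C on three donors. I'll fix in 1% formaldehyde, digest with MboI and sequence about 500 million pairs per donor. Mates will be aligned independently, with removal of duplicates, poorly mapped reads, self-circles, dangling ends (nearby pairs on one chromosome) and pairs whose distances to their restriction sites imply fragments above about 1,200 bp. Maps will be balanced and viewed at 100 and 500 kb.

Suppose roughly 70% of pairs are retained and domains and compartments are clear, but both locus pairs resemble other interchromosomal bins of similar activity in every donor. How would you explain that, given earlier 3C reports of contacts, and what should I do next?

The Th2 region, IFNG and IL17A lie on chromosomes 5, 12 and 6, which matters when asking whether filtering erased their contacts. Self-circle and dangling-end filters act only within a chromosome, so they cannot remove these pairs. MboI cuts every few hundred bases, so most real junctions pass the 1,200 bp limit, and the comparison bins face the same size, duplicate and mapping rules. Filtering is therefore not a credible explanation.

The straightforward reading is that these loci have no strong, frequent association in your cells. Earlier 3C signals could reflect a different species or differentiation state, or PCR detecting rare ligations without activity-matched interchromosomal controls.

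I would report no detectable enrichment, with counts and confidence limits. You will have roughly five background reads per 500 kb pixel per donor, so a strong contact should stand out, although a slight preference might not. Next, run 3D DNA FISH with matched control loci, in sorted naive cells if possible, to put an upper limit on the fraction of cells with pairing.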